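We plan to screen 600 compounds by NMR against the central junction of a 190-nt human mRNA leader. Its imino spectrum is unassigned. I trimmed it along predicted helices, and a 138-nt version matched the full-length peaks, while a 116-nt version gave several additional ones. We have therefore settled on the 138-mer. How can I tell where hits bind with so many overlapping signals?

Stopping at the first misfolded construct is customary, but it may be causing your overlap needlessly. Shorter pieces can fold natively again once stray strands of cut helices are gone. Before screening, trim both ends in 10-nt steps, together and asymmetrically, continuing well below 116 nt. Compare each imino spectrum with the full-length one under identical conditions. Between neighbours that bracket a change, even two failures, move one end by single nucleotides. Map binding on the shortest piece retaining all core peaks and adding none, after confirming it by NOESY overlay.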